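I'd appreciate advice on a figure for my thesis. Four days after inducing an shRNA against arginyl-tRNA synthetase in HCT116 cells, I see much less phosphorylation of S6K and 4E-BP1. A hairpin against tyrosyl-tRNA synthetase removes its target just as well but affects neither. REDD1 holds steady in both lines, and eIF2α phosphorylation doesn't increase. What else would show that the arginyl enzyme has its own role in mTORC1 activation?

Start by measuring translation in both lines on day four, using two-hour [³⁵S]methionine/cysteine incorporation against a non-targeting hairpin and a cycloheximide blank. Your markers aren't rates and can stay normal with most synthesis gone. Evidence across cell lines is sparse, and knockdown depth won't predict which hairpin slows translation.

If the arginyl hairpin does, bracket its deficit with cycloheximide, and separately lactimidomycin, for four days, refreshing daily. Compare phosphorylated over total S6K. A similar decline means reduced translation could suffice. Its absence argues against general inhibition, without proving a direct role.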